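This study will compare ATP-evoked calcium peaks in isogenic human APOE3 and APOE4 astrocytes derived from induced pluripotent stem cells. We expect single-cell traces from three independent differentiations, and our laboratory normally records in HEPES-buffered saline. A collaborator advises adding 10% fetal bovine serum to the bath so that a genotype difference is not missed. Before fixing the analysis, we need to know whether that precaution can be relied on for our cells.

It cannot be assumed to work in these cells, because the bath effect is established only for ATP in one immortalized mouse pair. In that pair it is dependable. Serum preserves APOE4 peaks about 2.5 times the height of APOE3 peaks, whereas 2-5 minutes without it raises APOE3 peaks to match.

We will therefore begin by recording both genotypes in our saline with and without 10% serum, in all three differentiations. Cultures will equilibrate for five minutes, and washes, perfusate and ATP solution will match the assigned bath.

The outcome will be the peak rise above rest after 100 µM ATP. For each differentiation and bath, we will calculate the gap as mean APOE4 peak minus mean APOE3 peak, then compare the gaps between baths. An ionomycin maximum will show whether the dye is saturating, in which case we will repeat with a lower-affinity indicator.

If the gap changes with serum, we will report both conditions, since nobody knows which better represents the brain. If it does not, and the dye is unsaturated, we will continue in saline.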